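Attributing an ancestral functional shift to a substitution

In an enzyme family where an active-site residue appears to have evolved repeatedly, a substitution to that residue can reproduce an ancestral functional shift yet drop off the shift's branch in a more densely sampled reconstruction. Crediting whichever mutation switches the older ancestor's function can therefore give you the wrong history. Both reconstructions can show the same shift, and the substitution can work in both backgrounds, so neither agreement confirms its timing. Mutagenesis shows what a substitution can do, but not when it happened.

The likely explanation is that the few sampled descendants gained the residue independently, and reconstruction merged those gains into one early change. Differences in alignment, tree or model could also produce the disagreement. Enzyme assays cannot decide between these explanations.

The known case is H150M in the salicylic acid methyltransferases of flowering plants. How often this happens elsewhere isn't established, and the risk may well be lower at less convergent sites or with broader sampling. By default, map your key site across all available homologs before claiming a historical cause. If your conclusion hangs on timing, run the following check, which takes hours to days of computing.

Add all available homologs, including transcriptome sequences, and rerun your pipeline unchanged. Read the site's posterior probabilities at both ancestral nodes and count its independent origins. Repeat with your original sequences and a few random subsets to see whether placement follows sampling, then see whether it survives another plausible tree or model.

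If the placement moves, a workable approach is to re-estimate both ancestors from the enlarged set and list the branch's substitutions again. The new list is still an inference, and no safe number of sequences is established. Test first the replacements within 10 Å of the substrate that are conserved in most descendants. In these methyltransferases, such sites have larger effects on average, though mostly because of one replacement. The filter may save assays, but it could miss distant contributors and says nothing about timing.

The usual mutagenesis test is enough when you claim only that a mutation can change function, as in enzyme engineering, or when sequenced, archived ancestors record the order of mutations. You can also accept the functional shift itself when differently sampled reconstructions agree in phenotype.

If a substitution produces the shift and stays on the branch with a single origin, report it as a likely historical cause. If it moves to later branches, call it only sufficient and test the revised candidates. If its placement is unstable, depends on the tree or model, or cannot be checked for lack of homologs, call it sufficient and report its timing as unresolved.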